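A support with enough weak binding sites can compete with a specific receptor. Today's reading concerned beads carrying DNA designed to capture lead. In dilute buffer, the backbone and support retain several metals whatever the sequence, so recovery exaggerates recognition. Loading and washing in magnesium chloride improves selectivity, probably by occupying those sites.

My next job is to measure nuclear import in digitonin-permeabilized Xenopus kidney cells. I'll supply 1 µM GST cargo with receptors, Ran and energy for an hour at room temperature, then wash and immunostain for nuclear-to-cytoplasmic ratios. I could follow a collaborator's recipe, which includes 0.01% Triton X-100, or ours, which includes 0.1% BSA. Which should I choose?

I too want to see a specific process amid abundant surface that could bind indiscriminately. Cargo is my metal, import my specific capture, and residual cytoplasm my support. The error would run the other way, though. Stray metal adds to the desired signal, whereas stray cargo adds to my denominator and would make import look feeble. Magnesium doesn't carry over either, since the right additive has to be learned for each system.

I'll start with the collaborator's recipe. My instinct says that detergent will make nuclei leak, but at 0.01% human nuclei go on importing and excluding antibodies, with slightly less cytoplasmic sticking than in 1% BSA. Ours has only a tenth of that BSA. Because the evidence is slim and my cells are amphibian, I'll include unblocked and 1% BSA coverslips. After the hour, an antibody to an intranuclear protein, applied without further permeabilization, should stain only a 0.25% Triton control. If the trace dose leaks, I'll lower it or use 1% BSA.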